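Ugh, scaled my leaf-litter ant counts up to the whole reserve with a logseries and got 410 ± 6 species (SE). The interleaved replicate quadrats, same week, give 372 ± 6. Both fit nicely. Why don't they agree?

Most likely the standard errors are too small. A good fit to the abundances doesn't validate them, and a 10% gap is unsurprising for this kind of extrapolation. I'd check these in order:

1. The SE may come from Fisher's variance for a species count, which levels off near 0.69 times alpha and ignores how little you sampled. If the square root of that reproduces your 6, it's the likely culprit. Recompute it as Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), where s is observed richness, U is projected minus observed richness, x = n/(n + α) for n ants counted, and X is the same ratio for the reserve total. This covers chance variation in unseen species plus fitting error.
2. Ants come in colonies, so counting workers as independent exaggerates precision, and hitting a few nests can shift alpha. Look for quadrats with huge counts, and estimate the error from whole quadrats.
3. The sets may have been scaled to different total abundances. Rerun both with the same reserve total, although this usually matters less because it enters logarithmically.

The quickest test is to pool the quadrats, split them randomly in half a few hundred times, and run the whole calculation on each half. If gaps of 38 are common, your sets agree. If they're rare, look for differences in collector, extraction or morphospecies sorting.

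Report the pooled estimate, conditional on the logseries holding across the reserve. Use the recomputed SE or, if larger, one from a jackknife that drops one quadrat or transect at a time. If nests dominate the counts, use presence per quadrat and Chao2, treating the result as a lower bound.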